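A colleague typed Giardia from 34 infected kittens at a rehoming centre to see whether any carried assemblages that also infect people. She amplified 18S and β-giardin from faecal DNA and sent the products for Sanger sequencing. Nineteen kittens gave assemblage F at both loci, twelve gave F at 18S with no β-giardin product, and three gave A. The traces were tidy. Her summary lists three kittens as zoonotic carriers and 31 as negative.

The three positives stand, but the other 31 should read "undetermined". A PCR can favour one assemblage in a mixed infection so strongly that the other leaves no mark on the trace. Both 18S and β-giardin often miss B, so their agreement establishes that F is present without excluding B.

She should run glutamate dehydrogenase (GDH) on all 34 extracts, since it can reveal B that those two overlook. Many reactions may fail, and assemblage-specific PCRs are a reasonable addition. The evidence on these biases is limited and they may vary with primers, so she should check that her panel finds A and B when each is deliberately mixed with F DNA.

A reliable A or B at any locus then makes a kitten "yes", even against two F results, although surprises deserve a repeat. "No", meaning none detected, requires successful assays able to reveal both A and B in mixtures. Everything else stays undetermined. For now, her summary should say that at least three of 34 carry potentially zoonotic Giardia, with 31 unresolved.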